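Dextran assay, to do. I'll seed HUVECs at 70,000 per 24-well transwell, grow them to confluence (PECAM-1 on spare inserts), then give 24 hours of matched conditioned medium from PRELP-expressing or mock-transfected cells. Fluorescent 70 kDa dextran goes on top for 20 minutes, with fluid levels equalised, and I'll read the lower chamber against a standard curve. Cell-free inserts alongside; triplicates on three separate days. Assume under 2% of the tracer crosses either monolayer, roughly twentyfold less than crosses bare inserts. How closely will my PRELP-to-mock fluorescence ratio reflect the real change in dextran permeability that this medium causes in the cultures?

The tracer starts in the upper chamber, where losing under 2% leaves the driving concentration essentially constant. The lower chamber stays far more dilute, so return flux is negligible, and equal fluid levels remove pressure-driven flow. Neutral dextran has little reason to bind PRELP or plastic, and cellular uptake over 20 minutes should remove very little.

It next crosses the monolayer and filter in series, so the filter could mask part of a change. Bare inserts pass twentyfold more, however, making the filter and unstirred fluid roughly 5% of total resistance, or slightly less because bare inserts begin to equilibrate. If the filter contributes 1 unit and the cells 19, halving cellular permeability raises the total from 20 to 39, giving a measured ratio of 0.51 instead of 0.50. A true doubling would read about 1.9. Serious compression would require a much leakier monolayer.

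Finally, the reader counts fluorophore, including any free label, which crosses more easily than dextran. If 0.1% of the label were free and a tenth of that crossed, it would add 0.01% to a signal of around 1%. Only a distinctly impure or degraded stock would matter. Medium fluorescence is handled by mixing the lower chamber before sampling and using standards and blanks in the same medium.

The blank-subtracted ratio should therefore track the real change in 70 kDa dextran permeability closely, with a bias towards 1 of roughly 5% or less for changes up to twofold, probably below insert-to-insert scatter. If desired, the filter can be corrected for using 1/P(cells) = 1/P(total) − 1/P(bare).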